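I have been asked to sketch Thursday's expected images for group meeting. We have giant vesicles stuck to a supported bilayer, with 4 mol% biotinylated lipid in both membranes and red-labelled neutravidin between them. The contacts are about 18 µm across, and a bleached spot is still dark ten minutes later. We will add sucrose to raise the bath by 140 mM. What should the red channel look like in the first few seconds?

That bleached spot was watched with no blister pulling on the bonds, so it tells me only about thermal motion. A 140 mM step should open blisters, and the stretching will drive these lipid-anchored bonds sideways, intact, far harder than diffusion could. I will therefore sketch black holes in a slightly enlarged, evenly red disc, with no prominent rims. Crowding keeps the holes small and near the edge, but they still empty. Evidence that every bond survives is thin, so I will check that total background-subtracted contact intensity holds steady, allowing for bleaching.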